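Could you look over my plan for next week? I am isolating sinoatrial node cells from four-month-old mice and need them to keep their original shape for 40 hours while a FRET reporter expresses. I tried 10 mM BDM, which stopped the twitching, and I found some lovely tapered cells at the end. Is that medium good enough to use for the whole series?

Use 20 µM (S)-nitro-blebbistatin, which keeps cells long and maintains the spindle-shaped share. In BDM, expect the same shortening and rounding as in drug-free medium, with a handful of lovely exceptions. Conventional blebbistatin at about 6.5 µM preserves length, but you lose a few spindles and its autofluorescence hampers FRET.

Reports conflict, so first compare all four conditions within your own isolations. Photograph wide fields at random at 0 and 40 hours, trace cell midlines, and count spindles as a percentage of every cell present, however round.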